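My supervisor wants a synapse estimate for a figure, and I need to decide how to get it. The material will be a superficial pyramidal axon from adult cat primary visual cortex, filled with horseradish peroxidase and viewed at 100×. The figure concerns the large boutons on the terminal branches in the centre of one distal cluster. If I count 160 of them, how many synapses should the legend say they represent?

Swelling counts overstate synapses on the straight segments leading out to clusters, where about half the swellings, counting the tiny ones, are mitochondrial bulges without vesicles. Mine are all inside a cluster, where almost every bouton forms a synapse. They are also large, so it makes no difference whether position or size is the better predictor. The ordinary conversion of one bouton to one synapse is right for this job. I will count them as usual and, for 160 boutons, write about 160 synapses in the legend.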